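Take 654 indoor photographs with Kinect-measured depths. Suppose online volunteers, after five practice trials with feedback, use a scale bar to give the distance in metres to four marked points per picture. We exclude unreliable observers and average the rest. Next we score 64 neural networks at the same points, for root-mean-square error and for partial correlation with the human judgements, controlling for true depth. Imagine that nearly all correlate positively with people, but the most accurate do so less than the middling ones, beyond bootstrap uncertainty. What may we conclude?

My first thought is that reporting metres adds habits unrelated to seeing depth. People round, use different scales and shrink towards middling values. Rounding to half a metre adds roughly 0.15 m of noise per judgement, and averaging reduces that further, against systematic errors of perhaps 0.5 m. A common offset or linear compression disappears when true depth is controlled. Curved compression and room-by-room scale errors survive, but every network faces the same human data. To create this pattern, those leftovers would have to dominate the residuals, arise from reporting alone and selectively match middling networks. Since networks never used the scale bar, shared difficulty in reading the pictures seems likelier.

Next I wonder whether accurate networks simply run out of error to correlate. Correlation ignores amplitude, so halving the same error pattern would leave the score unchanged. A floor would matter if their residuals were mostly measurement noise. I would roughly expect 0.3 m of error from a strong network against 0.03–0.05 m from the Kinect at ordinary room distances, making sensor noise only a few percent of the variance. Bad readings at edges and mirrors deserve masking, but the best networks should have plenty of their own error left. Their lower scores therefore imply a different mix of errors.

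I would conclude that people and most of these networks share systematic depth errors, and that greater accuracy does not bring steadily greater human-likeness. In this set, the most accurate networks have less human-like errors than the middling ones, so the two qualities need separate scores. I would keep that claim to metric judgements of these indoor pictures. It does not show that improving accuracy necessarily causes the divergence, since architecture and training data vary too, or that the middling networks use human mechanisms.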